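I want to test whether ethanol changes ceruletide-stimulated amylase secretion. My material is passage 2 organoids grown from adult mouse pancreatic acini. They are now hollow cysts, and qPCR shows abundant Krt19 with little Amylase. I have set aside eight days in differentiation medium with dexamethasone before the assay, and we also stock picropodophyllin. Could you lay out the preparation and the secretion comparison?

Your assay needs enzyme-producing cells, so restrict dexamethasone and picropodophyllin to days 0–4. Both start acinar redifferentiation but hinder later maturation. Eight days of dexamethasone could leave too little amylase to reveal an ethanol effect.

Prepare EGF-free Advanced DMEM/F12 with B-27, HEPES, GlutaMAX, 1 mM N-acetylcysteine and 1 mM nicotinamide. Add 4 µM CHIR-99021, 5 µM DAPT, 0.25 µM CP-673451, and 2 µM each of JNK-IN-8, IDE1, DMH1 and tofacitinib.

1. On days 0 and 2, feed this base with 10 µM dexamethasone and 0.2 µM picropodophyllin.
2. On days 4 and 6, replace all the medium with base alone.
3. Measure Amylase and Cpa1 mRNA in spare wells on days 0, 4 and 8, looking for a strong late rise. Krt19 and Mki67 also fall under continuous treatment, so they cannot qualify a batch.
4. On day 8, compare ethanol with vehicle, each with and without ceruletide. Express released amylase as a fraction of released plus cellular amylase.

Recovery is partial, so confirm important findings in fresh acini, which need neither drug.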